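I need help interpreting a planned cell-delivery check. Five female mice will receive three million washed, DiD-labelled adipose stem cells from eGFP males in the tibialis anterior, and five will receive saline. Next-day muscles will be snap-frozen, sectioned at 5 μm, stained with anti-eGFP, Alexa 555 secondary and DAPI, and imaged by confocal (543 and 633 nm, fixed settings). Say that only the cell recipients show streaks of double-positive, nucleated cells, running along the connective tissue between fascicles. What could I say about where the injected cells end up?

The interpretation depends on whether each label survives processing and still marks the injected cells. DiD sits in membranes without a covalent bond, so it can pass to host cells or persist in debris. Macrophages that engulf dead donor cells could also briefly contain both DiD and eGFP, and saline would provoke less of this response. To change the anatomical conclusion, however, such cells would have to make up most of the streaks. Dye transfer alone would not supply eGFP, and engulfed protein tends to be punctate and progressively degraded. One day after injecting three million cells, continuous streaks of nucleated, double-positive cells are much more likely to be mainly donor cells.

Processing can also remove signal. Freezing and thawing disrupt membranes, allowing soluble eGFP to leach from unfixed sections, while acetone, alcohols and detergents can extract or spread DiD. Prompt formaldehyde fixation, minimal detergent and an aqueous mountant would limit these losses. They could cause cells to be missed, but are unlikely to assemble both labels around nuclei along one tissue plane.

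Finally, the injection fluid does more than carry the cells. It opens the path of least resistance, which in muscle is the loose connective tissue between fascicles. This is sufficient to produce streaks without any active movement, so their shape is no evidence of migration or homing.

The supported statement is that, one day after injection, the detectable donor cells in the sampled muscle lie mainly in the interfascicular connective tissue, or perimysium, probably where the injected suspension spread. The result does not establish what fraction survived, whether some left the muscle, or whether they will later engraft or fuse with fibres.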